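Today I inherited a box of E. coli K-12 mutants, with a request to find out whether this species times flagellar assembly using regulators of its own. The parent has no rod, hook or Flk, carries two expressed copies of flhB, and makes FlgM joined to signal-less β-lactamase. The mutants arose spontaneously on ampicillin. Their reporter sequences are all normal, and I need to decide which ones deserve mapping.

These colonies arise whenever β-lactamase reaches the periplasm, by any route. With recessive flhB mutations hidden, secY (prl) alleles that admit a normal reporter to Sec could fill half my box, though the share in E. coli is uncertain. I will delete fliP in each isolate and sequence secY wherever resistance remains. Where it disappears, I will sequence the original isolate's fliQ, fliP and fliR before proposing new regulators. A weakened pore can let FliK trigger switching without a rod or hook, so I expect deleting fliK to make those mutants sensitive.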